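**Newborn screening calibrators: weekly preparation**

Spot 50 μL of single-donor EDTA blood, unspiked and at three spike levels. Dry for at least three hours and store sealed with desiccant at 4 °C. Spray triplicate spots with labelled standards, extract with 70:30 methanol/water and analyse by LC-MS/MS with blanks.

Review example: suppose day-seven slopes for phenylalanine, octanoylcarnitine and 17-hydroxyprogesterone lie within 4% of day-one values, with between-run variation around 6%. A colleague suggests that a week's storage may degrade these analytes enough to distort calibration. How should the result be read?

Read the result as supporting seven days' use of the calibrators for all three analytes. Slope differences of 4% or less lie within the 6% between-run variation and give no indication of deterioration.

Degradation sufficient to distort calibration would lower the slopes beyond that scatter. The labelled standards are applied at analysis, so they would not conceal losses during storage. Substantial loss is also chemically unlikely, because drying, desiccant and refrigeration suppress enzyme activity and hydrolysis. Phenylalanine and 17-hydroxyprogesterone are robust under these conditions, and octanoylcarnitine hydrolyses far too slowly to matter within a week. Record the comparison as acceptable and continue weekly preparation.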